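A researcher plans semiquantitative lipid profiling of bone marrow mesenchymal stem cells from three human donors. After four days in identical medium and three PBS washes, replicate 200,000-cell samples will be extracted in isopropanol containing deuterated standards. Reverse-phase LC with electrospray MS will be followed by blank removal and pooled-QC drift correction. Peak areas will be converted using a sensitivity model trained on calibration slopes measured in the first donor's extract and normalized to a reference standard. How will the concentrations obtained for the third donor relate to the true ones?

My first question is whether slopes measured in one donor's extract will transfer to another's, since coeluting compounds can alter electrospray response. For that to spoil a semiquantitative result, the third donor's matrix would have to change a lipid's response substantially, perhaps twofold, relative to the reference standard. These are equal numbers of the same cell type, grown in identical medium, washed and extracted alike. The abundant membrane lipids that drive suppression should be similar, chromatography spreads them out, and the deuterated standards compensate for shared changes. I would roughly expect residual donor effects of 10 to 20%.

I would give more weight to the model itself, because predicted sensitivities are imperfect, especially for lipids unlike the calibrants. That error belongs mainly to each lipid, however, so it affects all three donors similarly and largely cancels when I compare the same species between them.

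I therefore expect the third donor's concentrations to approximate the true ones about as well as the first donor's do, with no consistent upward or downward donor bias. As a rough estimate, well-represented lipids should fall within about twofold, with relative differences between donors more accurate than that. The plan suits its semiquantitative purpose.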